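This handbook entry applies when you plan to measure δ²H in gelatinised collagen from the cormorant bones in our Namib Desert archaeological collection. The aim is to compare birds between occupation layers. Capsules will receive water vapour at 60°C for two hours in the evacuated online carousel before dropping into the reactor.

Customary corrections assume 17–25% exchangeable hydrogen, but such collagen shows about 6% under these conditions, so they remove too much.

1. Equilibrate two aliquots separately with waters roughly 1000‰ apart, because slight exchange needs a strong contrast.
2. Divide their δ²H difference by the waters' difference and by your stated fractionation factor. This isolates the exchanged fraction.
3. Confirm on a few birds that longer equilibration gives the same fraction, since one lab's result may not match another's.
4. Correct each bird with its measured fraction, because a borrowed one can bias it substantially.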